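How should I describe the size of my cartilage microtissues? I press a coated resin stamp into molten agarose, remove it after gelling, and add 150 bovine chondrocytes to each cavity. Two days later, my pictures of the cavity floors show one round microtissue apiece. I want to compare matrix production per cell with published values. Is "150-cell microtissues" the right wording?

Write "150 cells seeded per well, incorporation not measured" for now. Removing even a coated stamp can roughen agarose enough to snag up to about half the cells, mostly for days. The remainder still round up nicely, so 150 is only a ceiling. Losses are poorly characterized across molds, so measure yours. Count what you dispense, then focus from rim to floor in several cavities per batch at your chosen starting time. Subtract every cell outside the microtissue from the delivered count, and base your comparison on that number.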